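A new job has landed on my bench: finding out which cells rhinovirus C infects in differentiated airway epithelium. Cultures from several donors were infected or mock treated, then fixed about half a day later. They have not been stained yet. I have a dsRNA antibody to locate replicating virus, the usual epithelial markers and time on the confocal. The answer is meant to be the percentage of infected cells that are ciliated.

Most people would start by looking for an acetylated tubulin tuft on each dsRNA-positive cell. I would undercount that way, because infection can scatter the tubulin through the cell by this time. Sharper imaging cannot recover those tufts, and the receptor CDHR3 is no substitute because it declines too. FOXJ1 stays roughly stable, so I will take identity from that.

I need dsRNA, FOXJ1, tubulin and nuclei together, with thresholds from each donor's mock. In full-depth stacks, I will trace every infected cell to its nucleus. If that nucleus is FOXJ1-positive, the cell is ciliated, tuft or no tuft. Tubulin gets its own column: apical, dispersed or absent. Clearly tufted cells without FOXJ1 count too, with a flag. For each donor, I will divide ciliated infected cells by all scorable infected cells and show the tuft-only figure alongside.

Not every lab sees this, and immature cells also express FOXJ1. I will check that untufted FOXJ1-positive cells are enriched among infected cells relative to neighbors and mocks before blaming infection.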